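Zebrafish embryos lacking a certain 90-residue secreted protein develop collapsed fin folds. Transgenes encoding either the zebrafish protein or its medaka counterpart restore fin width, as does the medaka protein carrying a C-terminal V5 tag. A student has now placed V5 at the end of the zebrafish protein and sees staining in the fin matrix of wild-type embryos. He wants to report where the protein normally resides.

**1. Do these observations show that his new fusion is functional?**

They do not. Orthologs that substitute for each other can differ in terminal packing, charge or processing, so V5 could spare the medaka protein while wholly inactivating the zebrafish one. Matrix staining demonstrates delivery, which inactive proteins can also achieve. How commonly this happens is unknown.

**2. What should he do next?**

He should measure fin width in mutants carrying the fusion, compared with wild type, plain mutants and the untagged complement, and check secretion and size. Because total failure is possible, he should also build a shorter tag and another insertion site while maintaining the tagged medaka line. If several lines secrete intact protein without rescue, further lines are unlikely to help, and the construct must change.

**3. What can he report if no zebrafish fusion rescues?**

He can image the functional medaka fusion and label it a surrogate. To support that location, he should detect untagged zebrafish protein on blots of matrix and cellular fractions, using compartment markers and a control for leakage from broken cells.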